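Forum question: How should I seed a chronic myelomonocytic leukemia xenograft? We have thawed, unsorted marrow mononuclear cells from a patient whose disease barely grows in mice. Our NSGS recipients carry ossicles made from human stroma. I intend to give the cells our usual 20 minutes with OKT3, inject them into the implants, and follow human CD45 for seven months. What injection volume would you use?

Best answer: Your unsorted marrow contains T cells, and OKT3 is your only defense against them. Use the tail vein instead. In poorly engrafting acute myeloid leukemia, pretreatment that works intravenously can fail inside an implant, letting graft-versus-host disease arrive before the graft. Circulating blasts colonize ossicles about equally well, even without irradiation. If you must inject locally, physically remove T cells first. Evidence is thin, laboratories report mixed results, and your disease is an extrapolation, so pilot this patient's cells, staining monthly for CD3 and myeloid markers separately and examining the ossicles at harvest.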